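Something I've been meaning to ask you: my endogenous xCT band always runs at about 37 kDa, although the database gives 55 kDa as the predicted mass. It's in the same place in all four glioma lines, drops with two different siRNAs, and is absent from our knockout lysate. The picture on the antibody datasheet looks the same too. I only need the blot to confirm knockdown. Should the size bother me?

No, endogenous xCT commonly runs at about 35 to 40 kDa. It's a very hydrophobic protein with twelve transmembrane segments, and such proteins often migrate faster than predicted because they bind SDS differently and don't fully unfold. Loss of the band in your knockout and its reduction with two siRNAs are much stronger evidence of identity than size, so carry on using it to confirm knockdown.

For the figure, label the observed mass and keep an uncropped blot with the knockout lane, which should answer any reviewer who asks.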